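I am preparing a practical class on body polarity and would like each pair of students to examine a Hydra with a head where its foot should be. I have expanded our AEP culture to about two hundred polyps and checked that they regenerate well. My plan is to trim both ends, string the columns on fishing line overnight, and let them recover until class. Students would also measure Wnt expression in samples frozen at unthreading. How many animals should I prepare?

Obtain Basel, or failing that 105, before you scale up. Both produce ectopic heads after prolonged wounding, while AEP can give none despite regenerating normally. Because all three activate Wnt genes, your students could get excellent qPCR curves with no specimens to match.

Next, add a second cut. String the columns lengthwise straight after removing head and foot, keeping track of which end is oral. After 12 hours, slide them off and amputate the oral half. Unless you do, that regenerating end will suppress most or all of the heads you want. Schedule the class for four days after injury, and have students count ectopic tentacles per animal, since some responses will be single tentacles.

For comparison dishes, prepare trimmed Basel pierced transversely for 12 hours, which should respond, and pierced intact animals, which should not.

Rehearse once, then divide the number of specimens you need by the fraction that make usable heads, and add spares. Include some AEP in the rehearsal, because its poor response is only thinly documented, and only for transverse wounds.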